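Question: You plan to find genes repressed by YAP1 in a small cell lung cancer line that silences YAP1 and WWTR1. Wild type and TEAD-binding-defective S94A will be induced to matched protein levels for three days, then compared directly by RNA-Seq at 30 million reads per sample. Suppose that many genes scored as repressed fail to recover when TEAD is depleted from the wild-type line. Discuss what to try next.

Model answer: Unequal expression of the constructs is the obvious worry, but their protein levels are matched.

More troubling is that the comparison treats loss of one interaction as loss of the whole protein. A molecule that stays in the cell can capture partners or occupy sites. In Bacillus subtilis, assembly-defective protease subunits tie up healthy ones, so one mutant gene has an effect despite spare good copies.

Here, any gene that S94A raises will be scored as repressed by wild type, and depleting TEAD could not reverse a repression that never occurred. There is a close precedent. In virus-positive Merkel cell carcinoma, TEAD-binding-defective YAP1 and WWTR1 can raise T antigen expression while the normal proteins lower it, so a mutant baseline exaggerates repression. The mechanism is unknown, and in lung cells this is only a suspicion.

To settle it, make a GFP line in the same inducible vector, and sample all three lines with and without induction. Compare each construct's response with GFP's, requiring, for example, a twofold change and adjusted P ≤ 0.05. If the suspicion is right, the stubborn genes should rise with S94A and barely move with wild type. Rebuild the list from wild type against GFP, removing hits only when the mutant shifts them the same way.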